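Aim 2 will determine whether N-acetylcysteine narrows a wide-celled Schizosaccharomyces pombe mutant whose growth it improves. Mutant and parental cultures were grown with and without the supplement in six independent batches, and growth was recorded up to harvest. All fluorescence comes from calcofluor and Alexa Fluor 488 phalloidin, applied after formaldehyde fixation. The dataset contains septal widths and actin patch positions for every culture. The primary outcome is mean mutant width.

These measurements arise from cells whose shapes were fixed before any probe touched them. An actin label can conceal rescue when it is present during growth, as Lifeact-GFP is, because it may partly correct the defect itself. Here labelling followed fixation, so the standard paired analysis applies. We will subtract treated from untreated mean width within each batch and report the average with a 95% t interval on five degrees of freedom. Patch distribution will be analysed separately. A narrow interval around zero will be read as no appreciable width correction at this dose.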